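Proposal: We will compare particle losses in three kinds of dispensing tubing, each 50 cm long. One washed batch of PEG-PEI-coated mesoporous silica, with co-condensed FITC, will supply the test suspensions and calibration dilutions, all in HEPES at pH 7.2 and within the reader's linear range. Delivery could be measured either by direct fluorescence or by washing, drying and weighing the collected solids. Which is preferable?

Review: A comparison based on an indirect signal can fail if the treatment changes how that signal arises. Sugar, for example, can lower carbon dioxide release from soil organic matter while its breakdown possibly continues undiminished. Your materials bring this to mind, because PEG-PEI can cut the fluorescence of such silica by a factor of 5 to 20, despite a positive charge that suggests a gain. Against bare standards, coated particles would appear to have gone missing.

That error requires a difference in coating between the things compared. Here every sample and standard comes from the same coated batch in the same buffer, so the dimming is already included in the calibration slope. Weighing would add labour and handling losses. Read the suspensions directly, subtract the blank and use your single curve.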